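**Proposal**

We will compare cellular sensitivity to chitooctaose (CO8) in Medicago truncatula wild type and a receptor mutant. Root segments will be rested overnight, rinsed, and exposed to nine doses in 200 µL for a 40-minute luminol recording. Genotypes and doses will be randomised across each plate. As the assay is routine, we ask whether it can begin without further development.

**Review**

Plate position is the customary objection, and randomisation answers it.

My concern is that the dose is known only at the start of an incubation with living material. Compounds left among active enzymes keep changing, and equal handling need not produce equal losses. Metabolite surveys can even get the direction of a change in the cofactor NADP wrong, probably because it decays differently in extracts from different groups.

Here each well is such a reacting mixture. Medicago chitinases can convert about half the CO8 to weaker elicitors within 10 minutes, and rinsing cannot be trusted to remove enzymes that tissue retains and secretes. Both genotypes will appear less sensitive than they are. Should their digestion rates differ, the authors could credit the gap to the receptor.

The plan needs one revision before it runs. Pretreat segments for 30 minutes with 1 mM acetazolamide, and maintain that concentration during CO8 exposure, which slows degradation and enhances the burst. Keep an uninhibited series with matched solvent and pH, subtract each series' own blank, and fit separate maxima. Since acetazolamide also inhibits carbonic anhydrases, test it against flg22 responses and tissue-free peroxide luminescence. Report both EC50 values for each genotype, without assuming in advance how large the shift will be.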